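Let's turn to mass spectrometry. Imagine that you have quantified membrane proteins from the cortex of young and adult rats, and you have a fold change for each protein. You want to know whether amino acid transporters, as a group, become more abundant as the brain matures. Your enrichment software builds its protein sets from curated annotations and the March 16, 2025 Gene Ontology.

Before you press run, think about who gets into that set. The software passes each annotation upward along is_a links, trusting every one. Yet in this version, glutamate-gated ion channels, GO:0004970, sit below amino acid transporters, GO:0015171. What actually flows through an AMPA receptor? Inorganic cations do. Glutamate just opens the gate. Mammals have well over a dozen ionotropic glutamate receptor genes, so a change in synaptic receptors could masquerade as a change in transport. Stricter evidence codes won't rescue you, because the receptors are annotated correctly.

So make the set yourself. Print the descendant terms, their definitions and the proteins each brings in. Ask of every contributing term, "Does this mean an amino acid moves across a membrane?" Where the answer is no, walk up to the offending link and drop the branch beneath it, as you must for GO:0004970. Then fill the set from direct annotations to the terms you kept, because ready-made sets may have absorbed the error. Look over the protein families, and only then test for enrichment.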